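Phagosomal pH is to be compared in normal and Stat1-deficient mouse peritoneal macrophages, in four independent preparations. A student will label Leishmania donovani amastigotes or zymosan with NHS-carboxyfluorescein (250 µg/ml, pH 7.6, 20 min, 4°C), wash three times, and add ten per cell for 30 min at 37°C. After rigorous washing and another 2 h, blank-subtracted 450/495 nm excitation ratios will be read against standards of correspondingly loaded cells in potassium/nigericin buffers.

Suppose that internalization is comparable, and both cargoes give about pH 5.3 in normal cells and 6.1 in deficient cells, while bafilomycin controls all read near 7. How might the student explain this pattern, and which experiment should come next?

One of the pH probes is a living parasite, which could alter its compartment or shed labelled surface proteins, so the amastigote readings might reflect how Leishmania fares in each host. For that to explain the difference, however, the gap would have to shrink or vanish with inert cargo. Zymosan gives the same values, so parasite behaviour is not the explanation. Uptake is comparable, the calibration uses correspondingly loaded cells, and both readings lie within carboxyfluorescein's usable range.

The student can conclude that Stat1-deficient macrophages have a partial defect in phagosomal acidification that is common to both cargoes. The gap of 0.8 units represents roughly sixfold less free proton concentration. Since bafilomycin brings both genotypes to about 7, the deficient cells still have some V-ATPase activity. Stat1 is a transcription factor, so it plausibly supports the expression of something needed for pump delivery, pump function, counter-ion movement or limiting proton leak.

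The next experiment should ask whether the pump reaches the phagosome. The student should follow V-ATPase subunits, Rab7 and LAMP1 on zymosan phagosomes through the 2 h chase, by immunofluorescence or by blotting isolated phagosomes. Reduced recruitment of all three would indicate a maturation defect, while loss of the pump alone would point to its supply or assembly. Normal recruitment would direct attention to pumping rate, chloride conductance and leak. Restoring Stat1 should then restore a pH near 5.3.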